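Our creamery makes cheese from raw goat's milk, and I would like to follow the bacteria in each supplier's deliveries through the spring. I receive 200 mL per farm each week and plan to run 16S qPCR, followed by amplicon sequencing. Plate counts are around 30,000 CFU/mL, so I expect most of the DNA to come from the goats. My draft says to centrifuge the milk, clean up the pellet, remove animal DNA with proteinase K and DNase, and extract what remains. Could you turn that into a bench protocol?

The most important change is to add EDTA to the milk before you centrifuge it. Otherwise, casein packs around the cells in a clot, and briefly treating that pellet is no substitute, even with enough chelator on paper. Leftover casein probably hinders proteinase K. In raw cow's milk, expect early addition to give three- to fourfold more signal, or a Ct nearly two cycles lower.

1. Combine 45 mL milk, 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE, giving 30 mM EDTA.
2. Centrifuge at 13,000 × g for 20 minutes at 4 °C. The pellet should be free of clots. Remove the fat and all but 1 mL of supernatant.
3. Resuspend, spin at 16,000 × g for one minute, and retain the pellet in 100 µL.
4. Add 880 µL quarter-strength Ringer's solution and 20 µL proteinase K (20 mg/mL). Hold at 55 °C for 30 minutes, spin at 5,000 × g for five minutes, and discard the liquid.
5. Treat with 10 U DNase I in 100 µL magnesium-containing buffer at 37 °C for 20 minutes. Inactivate at 85 °C for 10 minutes.
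6. Digest with lysozyme and mutanolysin for 30 minutes, then proteinase K for another 30. Bead-beat and column-purify.
7. Build libraries with about 20 first-step and 10 barcoding cycles. Pool replicate reactions if needed, since 30 or more first-step cycles distort abundances.

Depletion should reduce total DNA roughly tenfold, so assess extracts by 16S qPCR against blanks.

The evidence is limited and concerns cow's milk, and effects on community composition are untested. Before spring, try both orders on replicate aliquots of one goat milk, diluting the templates to check for inhibition. Your gain is (1 + E)^ΔCt, where E is amplification efficiency and ΔCt is late-addition Ct minus early-addition Ct. Then keep one order all season.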